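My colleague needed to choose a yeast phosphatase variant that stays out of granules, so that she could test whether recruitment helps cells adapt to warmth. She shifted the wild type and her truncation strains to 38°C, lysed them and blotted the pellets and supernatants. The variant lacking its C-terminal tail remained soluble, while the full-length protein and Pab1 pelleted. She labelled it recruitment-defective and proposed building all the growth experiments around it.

The growth experiments should wait until that label is checked. Removing the tail might prevent entry into foci, or it might merely weaken the association so that it fails during lysis. Mild-heat associations can be labile, and both explanations give this blot. Pab1 in the pellet shows only that Pab1 held on. If the variant still enters foci, normal growth could wrongly persuade her that recruitment is dispensable.

She should repeat the shift with both strains and unheated controls, keeping half of each culture native. The remainder should receive 1% formaldehyde immediately, spend 1 hour on ice, and be quenched with 0.1 M glycine before washing and lysis. Fractions need 20 minutes at 95°C in sample buffer.

If heat raises the variant's pellet-to-supernatant ratio over its fixed unheated control, with Pyk1 soluble, it is probably recruited but loosely held, and she needs another mutant. These fixation conditions rest on little evidence and may miss some associations, so she should also count foci. The label is justified only if imaging and fixed fractionation both support it.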